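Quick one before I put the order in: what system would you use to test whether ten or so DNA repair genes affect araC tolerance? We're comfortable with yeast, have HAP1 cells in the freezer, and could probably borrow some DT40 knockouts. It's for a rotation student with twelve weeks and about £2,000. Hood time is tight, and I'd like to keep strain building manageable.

I'd use yeast carrying the human kinases DCK and ADK on one plasmid. Yeast resists araC mainly because it barely phosphorylates it. DCK probably does the work here, but the pair is the safer choice. With deletion collection strains you need just one transformation per mutant and no hood time.

1. In weeks 1 to 4, obtain or build a CEN plasmid expressing both genes. Include LEU2 and URA3 so the strains grow in defined medium lacking thiamine, adenine, uracil and leucine, where native uptake can suffice. Test wild type, rad52 and ideally a Pol δ proofreading mutant as a positive control from 0 to 1 mM araC, including 10 and 20 µM, alongside empty vector controls. Confirm plasmid-dependent sensitivity before going further, since backgrounds may differ. If it's weak despite kinase expression, add the transporter hENT1.
2. In weeks 5 to 7, verify the deletions by PCR and transform them, keeping two transformants each.
3. In weeks 8 to 12, run three independent 96-well dose responses, normalising each strain to its untreated growth, and complement the best hits.

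Allow roughly £700 for the construct, £400 for strains and primers, and £500 for drug and consumables, leaving £400 spare. Get the plasmid under way before the student arrives, since it's the likeliest delay.

DT40 is better if you need a vertebrate answer and can borrow most of the knockouts with their parental line. It needs no engineering to respond to araC, making it a good fallback, but requires splitting every day or two. I'd save HAP1 for confirming one or two hits, because making or buying ten knockouts would exceed your time or budget.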